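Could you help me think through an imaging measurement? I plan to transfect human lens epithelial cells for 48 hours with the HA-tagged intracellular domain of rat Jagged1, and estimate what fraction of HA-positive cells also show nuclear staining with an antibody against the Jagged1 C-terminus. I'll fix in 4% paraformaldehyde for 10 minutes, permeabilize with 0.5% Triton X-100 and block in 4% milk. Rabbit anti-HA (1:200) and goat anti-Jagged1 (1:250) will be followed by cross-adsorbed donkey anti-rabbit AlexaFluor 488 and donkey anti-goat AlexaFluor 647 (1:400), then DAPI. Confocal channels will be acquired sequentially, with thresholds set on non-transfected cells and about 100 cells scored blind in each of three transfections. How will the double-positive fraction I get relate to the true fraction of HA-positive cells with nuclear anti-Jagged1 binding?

The measured fraction will track the true one if the 647 signal in each nucleus comes from bound anti-Jagged1 and is scored independently of the HA signal.

The main way to lose that independence would be for a secondary to recognise the wrong antibody. If the anti-goat bound rabbit anti-HA, every strongly HA-positive nucleus could look double-positive, and non-transfected cells wouldn't reveal it because they have no HA. That would require appreciable cross-species binding, however. Rabbit and goat IgGs are readily distinguished, and cross-adsorption removes the antibodies that recognise both. The secondaries also have no reason to bind each other, since both are donkey IgG and neither is directed against donkey. With this standard pairing at ordinary dilutions, residual cross-reaction should be far too weak to turn negative nuclei positive.

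Optical crossover is similarly negligible, because AlexaFluor 488 and 647 are widely separated and you are acquiring them sequentially. Your fixation and 0.5% Triton should give both primaries access to the nucleus, while confocal sections with DAPI let you separate nuclear from overlying cytoplasmic staining. General background, including any from the milk block, is shared by the non-transfected cells and so is built into your thresholds. A positive call will mean staining above that baseline, which includes any endogenous Jagged1 signal.

What remains is ordinary counting uncertainty and a few borderline cells. With about 300 HA-positive cells, the 95% sampling margin is roughly six percentage points if the fraction is near 50%, and three to four if it is near 90%. Variation between transfections may widen that, so report all three values with their mean.

Your double-positive fraction should therefore be a good estimate of the true fraction of HA-positive cells with nuclear anti-Jagged1 binding, within several percentage points and without meaningful inflation from the labelling.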